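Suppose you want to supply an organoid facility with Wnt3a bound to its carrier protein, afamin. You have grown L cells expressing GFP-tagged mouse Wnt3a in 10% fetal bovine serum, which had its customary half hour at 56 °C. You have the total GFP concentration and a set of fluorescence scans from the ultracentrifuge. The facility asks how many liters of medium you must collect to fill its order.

You might divide the order by the total Wnt concentration, but you would collect far too little. Think back to that water bath. Serum held at 56 °C loses much of its ability to form the Wnt3a–afamin complex, probably because the carrier is damaged. Most of your Wnt will be in large assemblies, which account for about half the signal even with intact afamin.

So fix the medium before scaling up. Grow three pilot cultures with one serum lot: unheated, heated, and heated plus purified afamin. Spin the media without concentrating them or adding detergent, fit c(s) distributions, and correct to water at 20 °C. Subtract the background from nonexpressing cells. Now take the fraction of the area near 7 S, since peak height will flatter the complex. Multiply that fraction by total Wnt concentration and expected purification recovery, and divide the order by the result.

Use unheated or supplemented serum for production. And please don't call the remainder dead protein. Those assemblies appear to stay active, and Wnt-binding proteins can pull them apart.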